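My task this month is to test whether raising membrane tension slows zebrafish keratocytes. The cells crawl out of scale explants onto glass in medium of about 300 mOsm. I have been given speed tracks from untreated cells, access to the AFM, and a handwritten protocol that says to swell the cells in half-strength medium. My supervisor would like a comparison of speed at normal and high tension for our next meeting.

The natural first move is to add an equal volume of water and label those movies "high tension." But cells can absorb a sizable shock. Stimulated HL-60 cells can hold their tether force and polarity at half their normal osmolarity, although both change at a quarter. If keratocytes do something similar, unchanged speed would tell me nothing about tension.

The evidence for that buffering is thin, varies among labs and leaves room for small or brief increases. I need to locate the effective dose in keratocytes myself.

1. I will test 200, 150, 100 and 75 mOsm, plus an isotonic control. Water volume equals starting volume times (300/target − 1), so each milliliter needs 0.5, 1, 2 or 3 mL. Any added stimulant must stay at its original concentration.
2. I will watch the lamellipodia first. An undisturbed fan hints at compensation, though force will decide.
3. I will probe individual cells before dilution and again about five minutes later. My starting settings are a concanavalin A-coated tip, 100 pN contact for 5–10 seconds, and a 10 µm retraction followed by a hold. The jump at rupture is F.
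4. I will discard pulls with several jumps, meaning several tethers, and those surviving beyond 15 seconds, when actin can grow inside.
5. I will compute apparent tension as F²/(8π²B), noting that B = 2.7 × 10⁻¹⁹ J is an assumed bending rigidity.
6. I will track speed at the smallest dilution that repeatedly raises a cell's own force, using the same time point.

WAVE2 departure from the membrane and Akt phosphorylation at the site equivalent to S473 could provide support, if they apply in fish. To separate tension from other effects of water, I will also try 40% radial stretch, with control cells seeded on a substrate stretched beforehand.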